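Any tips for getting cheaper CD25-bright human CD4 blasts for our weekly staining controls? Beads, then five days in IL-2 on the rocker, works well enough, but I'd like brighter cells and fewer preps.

Harvest earlier and take them off the rocker. CD25 is usually brightest around days 2 to 4 after stimulation, so five further days in IL-2 puts you past the peak. Rocking can also dim CD25 on activated CD4 cells despite the IL-2. That varies between labs, so split your next prep into identical rocked and stationary plates and compare median fluorescence after 48 hours.

I'd seed at 1 million cells per mL in a stationary plate, with one bead per cell and 50 to 100 IU/mL IL-2, and harvest on day 3. For a larger yield, split to 0.5 million per mL with fresh IL-2 and collect on day 4 or 5, accepting slightly less signal.

The biggest saving comes from making one large batch and freezing it. Remove the beads, freeze 1 to 2 million cells per vial in 90% FBS and 10% DMSO, and store in liquid nitrogen. Each week, thaw a vial, wash and stain with a viability dye. Check one vial against the fresh cells first, and overlap old and new batches because donors differ.

If beads are the main expense, use plates coated with anti-CD3 at 1 to 5 µg/mL plus soluble anti-CD28 at 1 to 2 µg/mL. PHA-stimulated PBMCs are cheaper still if you can gate on CD4. Freezing some unstimulated cells from the same donor gives you a matching, mostly negative control.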